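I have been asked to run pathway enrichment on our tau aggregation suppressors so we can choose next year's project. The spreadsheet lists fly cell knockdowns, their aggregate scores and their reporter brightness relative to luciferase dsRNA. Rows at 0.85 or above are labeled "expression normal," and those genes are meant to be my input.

A quick enrichment could point us toward pathways that merely sustain transgene expression. If luciferase dsRNA dims the reporter through an accidental host match, equally dim hits were labeled normal.

Before building the list, I need that control compared with untreated cells and an unrelated dsRNA, identically induced, across independent experiments. If luciferase alone is low, I will multiply every ratio by its fraction of untreated brightness and reapply 0.85. The enrichment then stays provisional until the survivors are retested for expression and aggregation against a validated control.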